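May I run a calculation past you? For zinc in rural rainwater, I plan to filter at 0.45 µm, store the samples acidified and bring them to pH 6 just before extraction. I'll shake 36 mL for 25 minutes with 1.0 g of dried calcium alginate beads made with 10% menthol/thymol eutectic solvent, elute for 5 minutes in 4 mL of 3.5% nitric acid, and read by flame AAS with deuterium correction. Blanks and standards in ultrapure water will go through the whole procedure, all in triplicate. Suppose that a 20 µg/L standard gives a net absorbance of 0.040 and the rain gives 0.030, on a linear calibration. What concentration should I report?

Let's start with the proportion: 20 × 0.030/0.040 gives 15 µg/L. If that turned out wrong despite good blanks and a straight calibration, where would we look? Incomplete extraction, incomplete elution and the ninefold volume reduction all cancel, because our standards experience them too. We would need something that makes zinc in rain behave differently from zinc in ultrapure water.

Our first suspect is competition for the alginate. Rural rain carries roughly tens of micromoles of calcium and magnesium per litre, so 36 mL supplies around a micromole. The beads already bring hundreds of times that much calcium or more, and the rain barely changes the balance. Acidifying and neutralizing adds much more salt than the rain contains, but the standards receive that treatment as well. The calcium released into the eluate is likewise shared, and deuterium correction handles its modest background.

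Could organic matter hold zinc back from the beads? It would have to retain about a tenth of the zinc to move our answer by 1.5 µg/L. Rain contains little organic carbon, much of it small acids that bind zinc weakly at pH 6, and these face an enormous excess of alginate sites. A loss that large is unlikely.

We should therefore report 15 µg/L of dissolved zinc, meaning the fraction passing 0.45 µm. We apply no further enrichment or recovery factor, because the calibration already includes both.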